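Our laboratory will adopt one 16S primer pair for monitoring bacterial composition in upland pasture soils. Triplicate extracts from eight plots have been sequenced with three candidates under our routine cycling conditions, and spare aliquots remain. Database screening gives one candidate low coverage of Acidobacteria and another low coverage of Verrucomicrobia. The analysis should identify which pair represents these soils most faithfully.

Neither flag will be taken to imply undercounting, because a poorly covered phylum can outamplify the community average and be overcounted. Using the spare aliquots, we will run qPCR for total bacteria, both flagged phyla and the other dominant groups. For every candidate we will compute R = read share / (group copies / total copies). Values on either side of one, beyond triplicate variation, will count against it. Weighted scores and raw mismatch counts will both be compared with R, since raw counts may agree better, although that remains weakly established.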